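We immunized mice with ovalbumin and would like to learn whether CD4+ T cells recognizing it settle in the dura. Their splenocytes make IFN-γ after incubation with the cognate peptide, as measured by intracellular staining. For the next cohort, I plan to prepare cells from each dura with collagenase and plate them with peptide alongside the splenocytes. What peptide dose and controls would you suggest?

Use about 1 µg/mL, but give the peptide to the undigested dura and save collagenase for afterwards. Stimulating dissociated dural cells reportedly costs considerable viability, and your responders will be a minority of an already tiny population.

Perfuse the mice to clear circulating cells and peel the duras in ice-cold PBS. Immerse each whole membrane in RPMI with 10% serum, 10 mM HEPES, peptide and working-strength brefeldin A for 4 hours at 37°C in 5% CO₂. Follow with 30 minutes at 37°C in 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Pipette the tissue apart, filter and wash, then stain dead cells and surface markers before fixing, permeabilizing and staining IFN-γ.

Your controls are duras without peptide and peptide-treated duras from mice never primed with ovalbumin. The splenocytes can stay in suspension.

Support for better survival is only a qualitative observation from one group, and the gain with peptide is uncertain. Try each order on a few comparable duras, checking viability, live CD4+ numbers and signal above background.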